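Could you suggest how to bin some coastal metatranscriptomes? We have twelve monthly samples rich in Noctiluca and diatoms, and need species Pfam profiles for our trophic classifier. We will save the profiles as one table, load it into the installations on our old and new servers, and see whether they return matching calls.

Any binning will rest on a reference whose influence is invisible from inside the analysis, much as a quantum chemistry method can pass its own diagnostic while labelling a molecular ring differently from a rival method. With protists, the database can create or erase a seasonal switch, probably because its gaps resemble unexpressed genes.

That misleads you only if you read the calls as biology. Your two installations receive the same table, so any distortion reaches both equally and cannot make them disagree.

Use whichever single database you already have. Build the profiles once, keep those that meet the model's completeness rule, and compare the two outputs row by row.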